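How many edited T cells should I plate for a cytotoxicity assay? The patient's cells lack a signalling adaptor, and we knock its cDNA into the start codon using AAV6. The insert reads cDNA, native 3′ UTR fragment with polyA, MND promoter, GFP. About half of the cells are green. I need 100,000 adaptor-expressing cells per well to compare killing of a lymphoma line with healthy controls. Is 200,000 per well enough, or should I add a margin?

You cannot get that number from GFP. The formula is 100,000 divided by the measured adaptor-positive fraction, and with your donor that fraction could be close to zero. MND makes cells green whether or not the cDNA is expressed. A promoter in that position may also shut down the native one, even with a UTR and polyA in between. Support for this comes from a single gene and promoter, so treat it as something to rule out.

First stain for the adaptor in edited, unedited, donor-only and healthy cells. If the fraction above background matches GFP and the intensity looks normal, 200,000 is right.

If protein is scarce, check integration by ddPCR with one primer beyond the homology arm. When integration is common but protein is absent, no margin will save the assay. Switch to cDNA lacking its stop codon, followed by P2A-GFP, WPRE and polyA, with MND removed. Stain again and recalculate.

Finally, assay both bulk and sorted green cells. For a cell-intrinsic defect, bulk rescue should roughly follow the corrected fraction.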